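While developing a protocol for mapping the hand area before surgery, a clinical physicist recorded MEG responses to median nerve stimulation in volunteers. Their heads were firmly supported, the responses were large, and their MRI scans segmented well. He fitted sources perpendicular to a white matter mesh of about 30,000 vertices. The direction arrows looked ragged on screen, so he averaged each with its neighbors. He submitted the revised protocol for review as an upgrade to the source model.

The smoothing should not be called an upgrade. Patch averaging shifts white-surface normals by around 10°, and even strong responses reveal only errors of about 15° or more. Going back to the undecimated normals has the same weakness.

The revision worth making uses both cortical boundaries, because columns may run obliquely to either one. Lines joining matched white and pial vertices depart from white normals by around 25° and usually fit better.

He should start with corresponding surfaces, delete the same vertices from each, and give them a shared triangulation. At every white vertex, he should subtract its position from that of its pial partner and scale the result to unit length. These become the dipole directions for new lead fields. Each recording should then be inverted both ways, with free energy gains over 3 and losses over 3 tallied separately.

This advice rests on little evidence, none of it clinical, and better fit does not prove better localization. Peaks can shift by about a centimeter, so he should check them against independent hand mapping.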